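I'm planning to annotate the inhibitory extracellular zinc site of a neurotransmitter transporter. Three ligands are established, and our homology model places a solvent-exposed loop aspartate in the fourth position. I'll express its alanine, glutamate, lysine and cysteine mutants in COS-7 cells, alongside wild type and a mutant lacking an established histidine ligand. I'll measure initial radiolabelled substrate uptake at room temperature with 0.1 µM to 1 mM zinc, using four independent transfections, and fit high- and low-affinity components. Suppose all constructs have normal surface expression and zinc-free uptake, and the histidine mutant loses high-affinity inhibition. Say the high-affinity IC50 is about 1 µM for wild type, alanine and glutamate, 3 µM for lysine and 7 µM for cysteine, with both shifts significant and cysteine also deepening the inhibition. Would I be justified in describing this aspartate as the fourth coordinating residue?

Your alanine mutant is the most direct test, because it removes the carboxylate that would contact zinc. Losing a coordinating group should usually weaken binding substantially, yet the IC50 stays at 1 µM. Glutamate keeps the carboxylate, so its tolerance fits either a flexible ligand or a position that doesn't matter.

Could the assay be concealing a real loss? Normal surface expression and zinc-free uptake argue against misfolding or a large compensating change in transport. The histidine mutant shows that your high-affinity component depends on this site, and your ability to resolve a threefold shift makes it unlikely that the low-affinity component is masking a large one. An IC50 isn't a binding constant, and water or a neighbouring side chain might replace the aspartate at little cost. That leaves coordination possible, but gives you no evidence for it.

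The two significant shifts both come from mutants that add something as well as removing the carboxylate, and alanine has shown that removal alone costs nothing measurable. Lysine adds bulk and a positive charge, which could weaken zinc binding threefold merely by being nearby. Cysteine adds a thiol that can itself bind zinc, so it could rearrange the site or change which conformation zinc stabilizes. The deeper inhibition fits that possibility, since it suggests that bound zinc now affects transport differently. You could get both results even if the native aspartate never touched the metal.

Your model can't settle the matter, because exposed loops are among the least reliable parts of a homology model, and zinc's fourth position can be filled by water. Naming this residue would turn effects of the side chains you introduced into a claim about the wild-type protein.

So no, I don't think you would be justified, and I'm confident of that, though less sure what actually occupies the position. Even the aspartate's distance from the metal remains open. You are measuring uptake, so a substitution that shifts the transporter's balance of conformations could change both the potency and the depth of inhibition from well outside the site. The cause of your two shifts is therefore unknown. Evidence on assignments like this is also mixed, as models and experimental structures can favour different residues, so the contact needs checking in your own transporter.

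Report that the aspartate side chain is unnecessary for high-affinity inhibition, that lysine and cysteine substitutions modify the response, and that the predicted contact is in doubt without being disproved. To find the ligand, mutate the other acidic, histidine or cysteine residues that could lie within reach of the established three, and titrate them against the same controls. Also look for a zinc-bound structure in which you can measure each candidate's distance to the metal, bearing in mind that it captures only one conformation. Until then, annotate three ligands and leave the fourth unassigned.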